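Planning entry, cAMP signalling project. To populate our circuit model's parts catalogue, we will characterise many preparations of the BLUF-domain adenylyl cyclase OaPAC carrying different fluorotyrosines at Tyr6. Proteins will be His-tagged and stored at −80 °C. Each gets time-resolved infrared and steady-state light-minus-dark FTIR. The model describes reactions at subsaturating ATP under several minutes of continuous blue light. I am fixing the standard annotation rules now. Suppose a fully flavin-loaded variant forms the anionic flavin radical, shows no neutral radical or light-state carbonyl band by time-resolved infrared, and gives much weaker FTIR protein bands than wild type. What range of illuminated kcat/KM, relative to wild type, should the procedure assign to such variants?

I'm tempted to read these spectra as a stalled photocycle and therefore a dead enzyme, so I need to check what connects the two. Fluorine is there to alter the acidity of Tyr6, but it also changes its redox potential and hydrogen bonding. It can therefore change radical lifetimes, light-state yield and dark recovery separately. The anionic radical tells me electron transfer occurs. A missing neutral radical could mean either that proton transfer fails or that the intermediate disappears faster than it forms.

The missing carbonyl band is stronger evidence, but it only limits the yield from one flash. Minutes of continuous light give each molecule many attempts, and a signalling state lasting seconds can accumulate from a yield too small for time-resolved infrared to detect. Occupancy then depends on light intensity and recovery rate.

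The weak steady-state FTIR bands ought to be more telling, since that measurement allows accumulation. Yet they report net changes in protein vibrations, which need not scale with the small rearrangement that activates catalysis. The infrared sample is also concentrated and, as described, has no ATP, whose binding could help stabilise the active conformation. At subsaturating ATP, a lower kcat could even be offset by a lower KM. I can thus get either an inactive enzyme or a normally efficient one from the same spectral description.

I can dismiss missing flavin because loading is complete. The His tag and frozen storage are shared with wild type, and I have no reason to expect selective damage. Neither narrows the range, and nothing here positively suggests enhanced activity.

I will assign these variants a range from undetectable to roughly wild-type kcat/KM, annotated as not determined by spectroscopy. Each gets a numerical value only from a cyclase assay at subsaturating ATP under the model's illumination. I am confident these spectra cannot justify an inactive label, though less sure of the exact upper limit.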